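Acid hydrolysis is meant to tell an analyst which sugars make up a cellulose powder. Some coarse grades remain partly undissolved after the usual hour of swelling, probably because acid enters their dense particles slowly. Glucose then reads low, although the procedure works well on finer powders.

Staining a fish retina is meant to reveal its nerve cells for counting. Where the eye's jelly still clings, cells stain weakly and are missed, probably turning a continuous band into patches. In each case, success on exposed material says little about covered material.

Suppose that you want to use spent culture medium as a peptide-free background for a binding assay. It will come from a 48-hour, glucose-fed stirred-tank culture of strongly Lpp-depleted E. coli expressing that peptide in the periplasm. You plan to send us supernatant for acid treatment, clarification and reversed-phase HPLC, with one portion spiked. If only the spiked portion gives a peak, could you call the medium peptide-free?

That claim would rest on an extraction tested only with freely dissolved material. Anything enclosed can pass through such a test unseen. Your spike corresponds to the fine powder or the bare retina, while the cells' own peptide is probably inside outer membrane vesicles that resist acid. Medium containing a few tenths of a gram per litre can look almost blank, so your background could carry the very substance that you meant to exclude. Correct results from microtiter cultures would not rule this out.

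Please send untreated, unfiltered supernatant, together with a preinduction sample and purified peptide. We will heat it in SDS sample buffer, run dilutions beside standards on a Tricine gel, and quantify the Coomassie band. An uncertain band can be identified by immunoblot, and an empty lane supports absence only down to the gel's detection limit. We will rely on HPLC only after it matches the gel on real reactor samples that contain product.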